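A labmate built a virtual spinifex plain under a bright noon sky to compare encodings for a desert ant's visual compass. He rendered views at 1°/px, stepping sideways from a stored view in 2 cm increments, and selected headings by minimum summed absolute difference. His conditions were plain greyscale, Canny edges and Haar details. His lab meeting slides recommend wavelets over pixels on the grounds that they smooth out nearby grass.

Each score adds up brightness mismatches, and the biggest arise where dark spinifex overlaps bright sky. Plain greyscale therefore tends to follow nearby outlines that shift quickly, while both filters already suppress uniform sky.

He should zero the renderer's sky pixels in both views, check that skyline contrast falls, and rerun. At his resolution, pixels could then match edges and surpass wavelets. His recommendation stands only if wavelets beat this version. He should also try 0.5, 2 and 4°/px, because rankings vary and wavelet gains probably depend on fine distant texture, which smoothing destroys.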